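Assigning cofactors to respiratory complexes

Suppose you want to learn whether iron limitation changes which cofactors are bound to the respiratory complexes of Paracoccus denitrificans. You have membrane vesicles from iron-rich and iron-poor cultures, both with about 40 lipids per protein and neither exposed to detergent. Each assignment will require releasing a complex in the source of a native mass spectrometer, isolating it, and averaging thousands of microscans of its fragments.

First, put both samples in 500 mM ammonium acetate with 5% (v/v) glycerol. Although normally removed, glycerol stabilizes crowded vesicles and supercharges mildly. That should suffice for release, since these membranes carry roughly twentyfold less lipid per protein than the synthetic liposomes sprayed with stronger agents. Copying those glycerol-free recipes risks aggregation and spray failure before fragmentation identifies the cofactor's owner. Evidence for 5% is limited, so compare each sample with a glycerol-free aliquot at identical settings. Look for lasting signal and more resolved complexes without collision-cell activation before assigning cofactors.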